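When designing a non-cleavable control or another short strand that must survive activated LbCas12a, it is natural to order 2′-O-methyl or phosphorothioate at every position. Both give only partial protection. Reporters fully modified with either chemistry are still trans-cleaved, and their fluorescence rises. Of these two and locked nucleic acid (LNA), only LNA at every position protects completely, leaving no detectable cleavage for hours by fluorescence or overnight by gel at 37 °C. Why LNA does better isn't established.

The number and placement of LNAs determine how well a strand survives and which product accumulates. Good partial patterns delay visible gel products for hours but still show slight cleavage by fluorescence, while poor ones lose half or more of the reporter in about two hours. Moving one LNA by one position can shift the product by one nucleotide. One possible, unproven explanation is that LbCas12a trims from the 3′ end until LNA blocks it, though nondirectional cutting with local protection also fits.

This behavior applies to short strands with LbCas12a in vitro. Don't assume the same protection or ranking with other Cas enzymes, other sequences or buffers, longer or structured strands, or crude samples. Where partial protection is enough, 2′-O-methyl and phosphorothioate remain options.

1. For complete protection, order LNA at every position, leaving none as DNA. Start there in similar systems too.
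2. To direct a cut instead, place three LNAs in a 12-nucleotide strand and screen several placements on a gel time course, sizing against an LNA-containing ladder. A good placement can give about nine-tenths of its products at one size after one to two hours, with longer products earlier. Some others also give random fragments, and their specific product fades.
3. Results on these chemistries differ between labs, so check your own reporter beside plain DNA, with and without target, for longer than your assay. A protected reporter stays at its no-target baseline while plain DNA rises.
4. For gel confirmation, a time course with 50 nM LbCas12a, 50 nM crRNA, 20 nM target and 500 nM reporter at 37 °C works. Stop aliquots at 65 °C for 10 minutes and look for a persistent full-length band without shorter products on a 20% polyacrylamide, 8 M urea gel.

When a strand must stay intact around activated LbCas12a, choose full LNA over 2′-O-methyl or phosphorothioate, and confirm that it survives in your assay.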